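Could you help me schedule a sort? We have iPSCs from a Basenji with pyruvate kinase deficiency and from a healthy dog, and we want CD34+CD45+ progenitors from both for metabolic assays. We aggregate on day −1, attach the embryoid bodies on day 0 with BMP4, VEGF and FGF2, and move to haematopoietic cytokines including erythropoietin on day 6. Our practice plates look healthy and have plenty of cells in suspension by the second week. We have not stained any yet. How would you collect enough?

Most people would give the cytokines about a week to work and then sort the plentiful suspension cells, much as in human cultures. Here that is roughly five days too late. Canine double-positive cells show up around days 6–7, with the very first round cells, and may have disappeared by day 9. The suspension keeps thickening afterwards, but it becomes overwhelmingly erythroid. Even testing days 9–15 could leave you with nothing.

1. Reserve the sorter for day 7 after attachment, with day 6 as your second choice.
2. Beforehand, stain both lines for CD34 and CD45 on days 5, 6, 7, 8 and 9. This matters because the schedule is based on a single protocol and apparently a single line. Measure the suspension and the attached layer separately, and multiply each viable count per well by its double-positive fraction to find the best day.
3. If you get just one session, offset your platings so that each line has cultures aged 6, 7 and 8 days that morning. The first round cells tell you that harvest is about a day away.
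4. Save whatever is floating when you change medium on day 6. When harvesting, gently dissociate the adherent cells and pool them with the floaters, unless your pilot favours one fraction. This guards against losses, although nobody has established the best fraction.
5. Collect viable single cells positive for both antigens. Using only CD34 brings in endothelial-like cells, while using only CD45 brings in differentiated blood cells.
6. Increase the number of wells if the assays need more material, and keep the harvest day fixed.
7. Seed some sorted cells in methylcellulose and count colonies after 14 days. Small erythroid colonies should dominate, alongside some macrophage and mixed colonies.

Report the cells as primitive-like progenitors. Their metabolism may not represent that of adult marrow stem cells.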